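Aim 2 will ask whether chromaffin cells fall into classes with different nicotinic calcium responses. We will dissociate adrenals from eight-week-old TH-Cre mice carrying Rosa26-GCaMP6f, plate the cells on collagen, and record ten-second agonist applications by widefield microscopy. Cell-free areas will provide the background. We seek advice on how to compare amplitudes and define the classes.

My comment concerns the background, which is measured where the specimen isn't. Such a blank misses the specimen's own optical contribution, which then gets charged to the target. Bacteria in coloured wood hydrolysate illustrate this: they can lighten the liquid, so growth reads low against an uninoculated blank.

Here, cellular autofluorescence would survive subtraction. GCaMP6f is faint at rest, so in a poorly expressing cell that remainder probably makes up much of the baseline. Clustering on fold change could then yield a low-response class with entirely ordinary calcium entry.

The authors should not rely on F/F0 to cancel expression. TH-Cre labels chromaffin cells unevenly, even with a Rosa26 reporter, and barely fluorescent cells give ratios about seven times smaller with normal kinetics. I recommend fixing acquisition settings, plotting peak F/F0 against baseline, and grouping by brightness first. Counts, amplitudes, times to peak and half-widths should be reported for each group, with GFP and tyrosine hydroxylase staining to check labelling. Physiological explanations merit testing where amplitudes differ at similar brightness or kinetics change. If breeding has not begun, the authors should consider Sox10-Cre, which labels more uniformly.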